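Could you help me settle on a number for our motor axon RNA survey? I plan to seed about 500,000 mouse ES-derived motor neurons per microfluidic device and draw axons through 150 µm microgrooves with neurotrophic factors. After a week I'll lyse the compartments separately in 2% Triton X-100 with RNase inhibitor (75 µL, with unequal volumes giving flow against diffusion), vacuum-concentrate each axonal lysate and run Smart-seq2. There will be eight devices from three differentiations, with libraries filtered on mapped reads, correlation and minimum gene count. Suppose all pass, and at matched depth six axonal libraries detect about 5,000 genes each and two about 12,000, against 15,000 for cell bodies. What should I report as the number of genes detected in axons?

Taken at face value, all eight libraries passed, so you would average them and report about 6,750 genes. However, they fall into two distinct groups at matched depth, and the higher group approaches the cell-body count.

That is the pattern you would expect from somatic contamination. A cell body holds far more RNA than its axon, so a few stray cells or a small leak of lysate could add thousands of genes. Counterflow limits diffusion, but it cannot remove cells already on the axonal side. Your filters mainly catch poor libraries, and a contaminated one can pass them easily. Better RNA recovery could also raise counts, so check whether the two high libraries shift towards cell bodies in a clustering analysis and carry more intronic reads and nuclear RNAs such as Malat1. Imaging a nuclear stain before lysis would also help.

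Contamination is much the likelier explanation. Provided those checks agree, report about 5,000 genes per axonal library from six devices, giving the depth and detection threshold and explaining why two were excluded.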